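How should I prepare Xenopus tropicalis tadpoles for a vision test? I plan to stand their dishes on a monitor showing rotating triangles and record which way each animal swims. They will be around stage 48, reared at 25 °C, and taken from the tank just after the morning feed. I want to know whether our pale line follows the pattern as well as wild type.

Best answer: Reconsider that morning feed. In Xenopus laevis around stage 48, satiated tadpoles often swim too little for direction to be scored, an observation from practice rather than controlled comparison. Withholding food for 24 hours works for laevis reared at 16 °C, but its benefit and safety in your warmer tropicalis are unproven.

Start there with one split clutch. Test several fasted and just-fed dishes in clean medium at the same hour, counting swimmers first and followers among swimmers second. If fasting leaves animals healthy and more of them scorable, adopt it for both lines.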